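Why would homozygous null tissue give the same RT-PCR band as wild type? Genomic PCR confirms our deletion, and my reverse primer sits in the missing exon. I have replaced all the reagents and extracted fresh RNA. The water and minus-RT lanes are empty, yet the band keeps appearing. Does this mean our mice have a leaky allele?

Such bands can arise when a gene's spliced message was once copied back into the genome elsewhere. If that retrocopy is transcribed and keeps both primer sites, it amplifies at the usual size even in a complete null. The template is RNA, so minus-RT lanes stay empty.

Query the genome with your mRNA sequence for intronless matches. If you find any, choose an enzyme that cuts only the parental amplicon and digest products from both genotypes, with pure parental product as a digestion control. Fragments in wild type alone show that the knockout has lost the intact transcript.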